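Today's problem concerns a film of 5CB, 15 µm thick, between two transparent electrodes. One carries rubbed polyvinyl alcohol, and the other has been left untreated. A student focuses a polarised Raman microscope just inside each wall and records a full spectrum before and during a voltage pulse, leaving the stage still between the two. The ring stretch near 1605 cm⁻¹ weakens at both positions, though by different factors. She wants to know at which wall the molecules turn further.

First divide each ring-stretch intensity by the 625 cm⁻¹ intensity from the same spectrum. That 5CB band is insensitive to polarisation, so it tracks how much signal the microscope collects. Only then divide the field-off value by the field-on value and compare the walls.

Why bother, when the stage never moved? Because turning the molecules changes the refractive index, and the focus moves and deforms by an amount that depends on depth. This alone can imitate different anchoring. A contrast that disappears after normalisation was optical, while one that persists beyond the noise supports different reorientation.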